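Eosinophils in an allergically inflamed mouse lung often display Ly6G, the very molecule used to target neutrophils for removal. I hadn't known that they can disappear as well, probably through the antibody itself, making neutrophils seem responsible for their work.

I also read about OX40-Cre, a mouse line for deleting genes in activated and regulatory T cells. It deletes in skin too, so a rash can be misattributed. In each, an unrecognised second bearer of the marker distorts the conclusion.

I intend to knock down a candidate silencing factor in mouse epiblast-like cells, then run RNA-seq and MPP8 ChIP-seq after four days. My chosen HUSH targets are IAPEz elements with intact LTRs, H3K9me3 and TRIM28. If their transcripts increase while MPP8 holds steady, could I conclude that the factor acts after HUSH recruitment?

I'd be inferring an entity's presence from one badge, which fails whenever others wear it. My equivalent of the eosinophil is MPP8 bound outside HUSH. It could keep the peaks tall, leading me to reject a real recruitment defect.

In embryonic stem cells, that independent binding increases at TRIM28-bound LTR targets after WDR82 loss, while HUSH itself declines. My cells and factor differ, so the question is open. I need TASOR ChIP-seq in control and knockdown cells, because TASOR defines HUSH, and I need MPP8 changes sorted by TRIM28 co-occupancy. Only if TASOR stays on these elements will I propose a later step.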